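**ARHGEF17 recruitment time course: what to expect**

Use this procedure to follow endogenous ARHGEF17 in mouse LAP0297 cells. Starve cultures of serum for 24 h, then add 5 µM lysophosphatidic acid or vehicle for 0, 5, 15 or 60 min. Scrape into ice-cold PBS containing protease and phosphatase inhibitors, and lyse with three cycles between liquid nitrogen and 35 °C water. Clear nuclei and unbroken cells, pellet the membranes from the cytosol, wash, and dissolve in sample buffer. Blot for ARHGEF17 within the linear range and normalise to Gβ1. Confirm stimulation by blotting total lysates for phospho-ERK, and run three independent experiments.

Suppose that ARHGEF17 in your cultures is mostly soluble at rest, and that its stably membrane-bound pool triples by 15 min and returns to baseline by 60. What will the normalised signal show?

Crude membrane fractionation works best for proteins in cultured cells that stay attached through lysis and washing. It relies on the cells breaking open, the association surviving dilution, and the reference protein remaining in the pellet. Here, three freeze-thaw cycles should open the cells adequately, no detergent is present, and the recruited pool is stipulated to be stably bound.

Cytosolic carryover deserves attention because most ARHGEF17 is soluble, so a small trapped fraction could inflate the resting signal. As a rough illustration, if 10% is membrane-bound at rest and 1% of the total carries over, a true tripling reads as 31/11, or about 2.8-fold. Reducing it to twofold would require carryover as large as the resting membrane pool itself. That is unlikely after clearing unbroken cells and washing the pellet, unless the resting pool is tiny. Carryover would also be similar at each time, so it could soften the peak but would not create one. A cytosolic marker such as lactate dehydrogenase would show its extent.

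The other concern is whether Gβ1 stays constant, since lysophosphatidic acid activates G proteins. Gβ1 remains anchored through its prenylated Gγ partner after separating from Gα. Some Gβγ can move to internal membranes, but these are largely collected in the same crude pellet. Only a small part of the total Gβ1 is likely to leave that fraction, far too little to mimic or conceal a threefold change.

The normalised signal should therefore follow the real recruitment, rising to about three times baseline at 15 minutes, perhaps slightly less, and returning to about baseline at 60 minutes. The 5-minute value will probably be elevated, although the stated facts do not fix its size. Vehicle-treated cultures should remain essentially flat.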